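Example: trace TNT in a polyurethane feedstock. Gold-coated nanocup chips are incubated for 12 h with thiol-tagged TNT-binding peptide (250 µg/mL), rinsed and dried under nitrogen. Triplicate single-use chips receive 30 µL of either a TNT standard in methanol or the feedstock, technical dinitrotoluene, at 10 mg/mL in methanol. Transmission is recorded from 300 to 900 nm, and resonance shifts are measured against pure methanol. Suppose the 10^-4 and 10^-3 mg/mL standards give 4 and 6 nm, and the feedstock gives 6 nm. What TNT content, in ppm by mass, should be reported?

The feedstock matches the 10^-3 mg/mL standard. Dividing by 10 mg/mL gives a mass fraction of 10^-4, or 100 ppm, provided that TNT alone causes the shift.

However, the chip also sees dinitrotoluene, which differs from TNT by just one nitro group. Could the peptide be responding to that? At similar concentrations, modest selectivity would be enough, but here dinitrotoluene is in 10,000-fold excess over the apparent TNT. A cross-reactivity of only 0.01% would account for the entire signal, and we cannot assume that a short peptide discriminates so well. The resonance also responds to any material near the gold, and each chip receives 300 µg of feedstock, against 30 ng of TNT in the matching standard. Nonspecific adsorption or residue could therefore contribute too.

The methanol blank corrects for none of this, and triplicates simply repeat the bias. Nor is 100 ppm a secure upper limit, since dinitrotoluene could occupy binding sites and suppress the response to TNT.

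We would need to run TNT-free dinitrotoluene of similar isomer composition at 10 mg/mL, alone and spiked with TNT, to see whether a usable calibration survives. The more direct route is to separate the compounds by GC-MS or HPLC and quantify TNT against standards.

No TNT content should be reported from these data. The 6 nm shift cannot distinguish 100 ppm from no TNT at all.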